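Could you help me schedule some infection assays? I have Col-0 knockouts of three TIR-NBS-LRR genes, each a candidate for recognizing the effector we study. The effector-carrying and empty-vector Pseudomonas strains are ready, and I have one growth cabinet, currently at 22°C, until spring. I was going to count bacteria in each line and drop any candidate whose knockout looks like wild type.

Bacterial counts reflect every defense operating in a leaf, including backups that may fade with slight warming. Your screen could therefore discard the right gene. Col-0 without RPS4 can be resistant at 22°C but fully susceptible at 24°C, partly because Columbia's SNC1 compensates in cooler plants.

Run the cabinet twice, growing and infecting one batch at 22°C and the next at 24°C. Record temperature beside the leaves, and leave light and humidity unchanged. Test Col-0 and all three knockouts with each strain at 5×10⁴ CFU/mL, sampling on days 0, 2 and 4.

Score protection as mean log10 CFU with empty vector minus mean log10 CFU with effector. Keep any candidate whose knockout is reproducibly less protected than Col-0 at either setting. If all lines remain well protected, edge warmer. If Col-0 loses protection, you have overshot or the assay has failed.

Other groups have had mixed results with the RPS4 window, and your receptors may differ, so treat these runs as your own check of it.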